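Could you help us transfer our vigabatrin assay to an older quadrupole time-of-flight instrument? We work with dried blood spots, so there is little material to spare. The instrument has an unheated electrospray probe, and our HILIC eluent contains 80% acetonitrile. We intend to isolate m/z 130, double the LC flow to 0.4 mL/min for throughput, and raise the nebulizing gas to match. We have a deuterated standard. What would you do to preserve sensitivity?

Both increases could shift your signal from 130 into the acetonitrile adduct at 171, even while total counts improve. This happens in the source, ahead of any analyzer. First, record both ions through the column at the current and proposed flows. Next, try strong drying, which may not rescue 130. If 171 remains larger, isolate it and quantify a skeletal fragment, treating the deuterated standard likewise. Finally, compare quantification limits in spiked spots, because I am extrapolating from another amine and instrument. If you keep 130, keep both flows low.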